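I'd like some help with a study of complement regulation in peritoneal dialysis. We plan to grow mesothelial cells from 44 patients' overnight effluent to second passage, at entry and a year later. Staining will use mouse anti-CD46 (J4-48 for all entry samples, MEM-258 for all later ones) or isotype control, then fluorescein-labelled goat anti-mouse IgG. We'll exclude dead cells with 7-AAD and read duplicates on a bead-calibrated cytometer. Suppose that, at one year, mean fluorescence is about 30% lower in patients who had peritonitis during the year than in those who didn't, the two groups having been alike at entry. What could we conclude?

My eye goes first to the change of antibody. J4-48 and MEM-258 can differ in affinity, epitope and how much secondary antibody they recruit, and calibration beads won't correct for that. A fall from entry to one year would therefore be uninterpretable without a bridging comparison. But the 30% difference is between two groups measured at one year, both with MEM-258, so any general difference in brightness between clones cancels. Their similarity at entry is likewise a comparison within one clone.

For the switch to create this result, MEM-258 would have to bind about 30% less well per CD46 molecule specifically in patients who had peritonitis. I can imagine inflammation altering glycosylation or splicing, but the main splice variation lies outside the complement control domains these antibodies recognise, and the cells have been through two passages away from the inflamed peritoneum. Selective masking of that size seems unlikely.

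I also wonder whether the cultures differ in character, since peritonitis can push mesothelial cells towards a fibroblast-like state, and cell size affects fluorescence per cell. That could contribute, although it would be a real difference in the recovered cells. A wholly different population, or roughly 30% less surface area, should be apparent from morphology, scatter and cytokeratin staining, and nothing given suggests either.

I would conclude that patients who had peritonitis yield mesothelial cells with about 30% less surface CD46 signal at one year than those who didn't, a difference that was absent at entry and is evident after culture. The antibody switch doesn't undermine that. It is consistent with a lasting reduction in this complement regulator after peritonitis, though it doesn't prove causation or greater complement injury in the patient. I wouldn't claim that CD46 fell by 30% from baseline, because the absolute change in either group requires running both clones on the same cells.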